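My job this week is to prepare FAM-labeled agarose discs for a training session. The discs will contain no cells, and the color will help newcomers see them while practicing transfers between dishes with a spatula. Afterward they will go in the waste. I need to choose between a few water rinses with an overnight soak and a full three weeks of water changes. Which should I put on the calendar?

I'll take the rinses and overnight soak. FAM-labeled agarose can hold unbound dye even after weeks in occasionally changed water, which matters when a result depends on fluorescence staying put. For that kind of work, I'd check for recovery after photobleaching and clean up a failing batch with DMSO and acetone. These cell-free discs only have to be visible on a spatula, and some wandering dye won't spoil that. Neither a longer soak nor solvent purification would improve the exercise, so I'll wash them the day before and hand them out.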